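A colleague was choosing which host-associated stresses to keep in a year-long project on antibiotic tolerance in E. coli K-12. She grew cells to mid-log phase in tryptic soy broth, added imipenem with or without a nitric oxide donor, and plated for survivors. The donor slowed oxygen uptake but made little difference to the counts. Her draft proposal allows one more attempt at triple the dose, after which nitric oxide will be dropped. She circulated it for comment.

The next attempt should change the medium and keep the dose. Nitric oxide (NO) inhibits terminal oxidases, which explains the oxygen reading. Killing, however, seems to depend on proton motive force, and E. coli in rich broth can apparently maintain that through fermentation or alternative electron acceptors. She could be discarding a stress that protects strongly elsewhere.

I would ask her to grow and treat exponential cultures in both her broth and minimal salts with 0.4% glucose, at equal density, aeration and doses. Stationary cells may barely die, so they are unsuitable. Each medium needs untreated, donor-only, imipenem-only and combined flasks. Survival, S, is final CFU divided by initial CFU, and protection is log10(S combined / S imipenem alone). Imipenem must kill well in both media for the comparison to mean anything.

Her attempt also lacked a positive control. She should add the uncoupler CCCP at about 50 µM, with and without antibiotic, since it can protect even in broth. Neither CCCP nor donor should kill alone, and she should adjust them if they do. Bactericidal NO may even act synergistically with the drug.

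After about 15 minutes of NO, she should read membrane potential using 1 µM DiSC3(5), in buffer with amino acids for broth cells and glucose for minimal cells. Fluorescence rises with depolarization. Untreated and depolarized references for each medium will show the size of the shift, which matters because partial depolarization may barely protect.

Greater depolarization and protection in glucose would keep NO in the proposal as a cause of medium-dependent tolerance. Protection by CCCP alone would call for checking dose, donor decay and detoxification. Killing despite strong, lasting depolarization would count against the mechanism.

The evidence behind this advice rests on few replicates and does not exclude growth arrest or unequal NO exposure. She should therefore record growth and state the medium beside every conclusion.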